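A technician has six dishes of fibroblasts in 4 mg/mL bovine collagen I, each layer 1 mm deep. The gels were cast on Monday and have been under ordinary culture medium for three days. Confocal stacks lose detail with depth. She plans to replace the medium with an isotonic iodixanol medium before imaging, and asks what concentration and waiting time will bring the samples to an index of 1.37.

Exchange the overlay two or three times with 22% w/v iodixanol medium, since water in the gel dilutes it. Blur arises from index mismatch, and each percent adds about 0.0016, so the concentration is (1.37 − 1.335)/0.0016, or about 22. Diffusion time is roughly thickness squared over diffusivity, giving about an hour.

Iodixanol blocks gelling when it is present while collagen fibrils are trying to form. These formed on Monday, so her plan stands. She should image in that medium and confirm that the gels stay intact, since long soaks are untested.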